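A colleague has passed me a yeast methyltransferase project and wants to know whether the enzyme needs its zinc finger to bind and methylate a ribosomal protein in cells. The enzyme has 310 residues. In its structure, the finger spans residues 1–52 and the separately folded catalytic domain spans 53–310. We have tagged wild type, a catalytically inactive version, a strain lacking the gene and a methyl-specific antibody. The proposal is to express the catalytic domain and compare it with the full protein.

The usual move is to trim an enzyme to its catalytic core, and its weakness is that linkers often get discarded along with the domain under test. If a linker helps to hold the substrate, the missing domain takes the blame for its loss. That problem requires some extra sequence to have been thrown away.

Here the finger ends at 52, and the catalytic fold runs from 53 to the last residue. The proposed construct lacks the finger and nothing else, and it leaves no damaged finger behind to get in the way. I will go ahead with it.

I will put residues 53–310, wild type, the inactive enzyme and empty vector into the null strain, confirm that the proteins accumulate similarly, and read association by co-immunoprecipitation and methylation with the antibody. If the core does both jobs, I can report that the finger is unnecessary for this substrate under our conditions. If it does not, I will verify its folding and try a slightly shifted start, as I would for any inactive truncation.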